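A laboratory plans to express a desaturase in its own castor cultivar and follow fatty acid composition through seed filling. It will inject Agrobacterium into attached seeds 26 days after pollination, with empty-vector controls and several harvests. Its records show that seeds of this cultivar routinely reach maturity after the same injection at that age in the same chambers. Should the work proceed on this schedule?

**Using local survival records**

Early injection can ruin an oil experiment. In IN15 castor given AGL1 at 26°C, seeds treated 20–30 days after pollination nearly all abort within 20 days, which is the reason for waiting until about 40 days.

That timing does not bind every cultivar. Here the records cover the same plants, age, procedure and conditions, and they follow seeds to maturity, well beyond the first few days when survival can mislead. Abortion has already been ruled out as an obstacle. The laboratory should inject at 26 days and keep its planned controls and harvests.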